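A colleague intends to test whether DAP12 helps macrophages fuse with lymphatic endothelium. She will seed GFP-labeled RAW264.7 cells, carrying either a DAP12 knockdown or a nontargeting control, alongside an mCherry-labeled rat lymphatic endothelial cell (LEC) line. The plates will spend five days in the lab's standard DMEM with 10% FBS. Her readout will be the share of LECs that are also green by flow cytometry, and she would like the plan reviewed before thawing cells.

The medium is the main thing to change. In 10% FBS, RAW264.7 cells leave under 2% of LECs double-positive, so a knockdown has almost no signal to reduce. In serum-free medium with BSA, the share reaches around 30%. That holds for one rat LEC line at least, and a pilot with her control macrophages will show whether hers behaves alike.

She should seed one macrophage per 2.5 LECs in 12-well plates, with 1 mL of DMEM and 5% FBS per well, and allow overnight attachment. The next morning, she can remove the serum with three DPBS rinses. The cells then spend five days in serum-free, low-glucose DMEM containing 10 mg/mL low-endotoxin, fatty-acid-free BSA. Adding LPS, IL-4 or IL-10 gains nothing with RAW264.7, and she should not count on the signal surviving frequent feeding or a change to endothelial growth medium.

The pilot needs co-cultures and LEC-only wells in both BSA medium and 10% FBS. On day five, she should add Hoechst and a viability dye, then count live LECs and double-positive cells per well. Starvation might kill LECs, which would inflate the percentage and leave red debris for macrophages to eat. Such macrophages would pass a live singlet gate, and an effect of DAP12 on engulfment could then be read as an effect on fusion.

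She should therefore examine 50–100 double-positive cells, with the starved LEC-only wells as her reference. Hybrids should have both colors spread through one cytoplasm and multiple intact nuclei. If red appears only in specks or vacuoles, or the percentage rises without the count, she should score only confirmed hybrids and see whether briefer starvation or low serum helps.

If the BSA wells contain more double-positive cells and most look like hybrids, she should run the knockdown and its control side by side in BSA medium.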